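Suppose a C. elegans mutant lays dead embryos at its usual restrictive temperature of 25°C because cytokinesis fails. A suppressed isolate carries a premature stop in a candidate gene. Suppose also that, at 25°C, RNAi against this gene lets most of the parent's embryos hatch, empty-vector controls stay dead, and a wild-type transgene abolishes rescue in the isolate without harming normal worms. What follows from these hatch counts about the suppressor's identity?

Accept the gene on these counts. Hatching above the control measures rescue. If losing a gene causes that rescue, depleting it should save the parent's embryos, and restoring it should kill the isolate's. Both predictions hold.

A real suppressor rebuilt in the parent can look nearly inactive at the restrictive temperature, so a weak result would call for slightly cooler plates and reversion in the isolate. Here, however, knockdown already rescues strongly at 25°C, leaving no missing effect to explain. Record the gene as confirmed without a cooler assay.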